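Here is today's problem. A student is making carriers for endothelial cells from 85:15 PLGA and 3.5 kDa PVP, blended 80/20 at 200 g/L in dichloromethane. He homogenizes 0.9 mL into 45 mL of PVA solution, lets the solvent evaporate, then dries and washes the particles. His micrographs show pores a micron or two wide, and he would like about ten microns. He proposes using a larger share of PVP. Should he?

When would more porogen be the wrong first move? It would be wrong if the amount of oil relative to water were holding the pores down. With this blend, that happens around 1% by volume, where people land when they try to keep dichloromethane below saturation, and again from about 3%. So divide 0.9 by 45. You get 2%, inside the favorable range of 2–2.5%, and his pores are already micron-scale. Yes, he should go ahead and add PVP.

Let's walk through it. He keeps both volumes and the total concentration, which means 180 mg of polymer per batch. For pores of ten microns or more, he should try 40/60, which is 72 mg of PLGA and 108 mg of PVP. If several microns turned out to be enough, he could use 70/30, which is 126 mg and 54 mg.

He dissolves the polymers in dichloromethane, injects the 0.9 mL into 45 mL of 0.5% PVA, and homogenizes for a minute at 10,000 to 13,000 rpm. The solvent evaporates overnight at room temperature. Next he freeze-dries, washes out the PVP, and collects the fraction between 40 and 100 micron sieves. He uses FTIR to see that the PVP has gone, and SEM to measure pores on several particles, since the sizes I have given you are only rough guides.

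If the pores need opening a little more, he can etch for half a minute to three minutes in thirty volumes of 0.25 molar sodium hydroxide to seventy of ethanol, then dilute fiftyfold in water. He should use a timer, because five minutes can destroy the cores.

Finally, he seeds the old and new particles and counts cells per particle. Larger pores should carry more cells, and that count tells him whether the change has served his purpose.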